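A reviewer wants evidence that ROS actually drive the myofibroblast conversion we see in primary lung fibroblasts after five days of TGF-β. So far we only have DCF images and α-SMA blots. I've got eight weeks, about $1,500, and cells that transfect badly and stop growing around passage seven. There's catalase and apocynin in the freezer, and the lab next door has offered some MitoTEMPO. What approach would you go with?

I'd block ROS with mechanistically different inhibitors and show that conversion falls along with peroxide. NOX4 is the likeliest source after TGF-β, and you can make a good case without transfection.

1. Spend two weeks banking early cells and finding tolerated doses, so that everything runs at passages three to five. Buy N-acetylcysteine, the NOX1/4 inhibitor GKT137831, Amplex Red and primers, which should fit your budget if you have routine reagents.

2. Try catalase at 500 to 1,000 U/mL, neutralised N-acetylcysteine at 1 to 5 mM, GKT137831 at 5 to 20 µM and MitoTEMPO at 10 to 50 µM. Skip apocynin, which needs peroxidase activation and is not a useful NOX4 inhibitor.

3. Use weeks three to six for three independent experiments, ideally with different donors. Rest cells overnight in 0.5% serum, pretreat for an hour, then add 2 ng/mL TGF-β1 in pyruvate-free medium, since pyruvate scavenges peroxide. Refresh treatments daily. Include vehicle, inhibitors alone and heat-inactivated catalase.

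4. At 24 hours, measure NOX4 mRNA and peroxide release. Wash out the scavengers before Amplex Red, and check each compound against a cell-free peroxide standard, because GKT137831 can interfere. On day five, measure α-SMA protein, stress fibres, COL1A1 mRNA and viable cell counts, so that toxicity can't explain the result.

5. Keep the last fortnight for repeats and a collagen gel contraction assay with your best two inhibitors.

Protection by catalase implicates peroxide, while protection by MitoTEMPO suggests a mitochondrial contribution. Catalase stays largely outside cells, so if it fails, try PEG-catalase. Also blot phospho-SMAD2/3 at one hour, because N-acetylcysteine can interfere with TGF-β signalling directly and shouldn't carry the argument alone.

If two distinct interventions work, you can say that ROS are required for full conversion. Naming NOX4 takes genetic evidence, so borrow lentiviral shRNA or try self-delivering siRNA only if the reviewer demands the source.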